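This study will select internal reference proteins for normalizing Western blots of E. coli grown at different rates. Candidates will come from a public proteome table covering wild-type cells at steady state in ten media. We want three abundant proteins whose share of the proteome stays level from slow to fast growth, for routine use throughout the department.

A protein that looks level in one table may rise or fall in another, because E. coli growth slopes often differ between datasets. A poor choice would distort our normalized blots. We will therefore add independent steady-state datasets covering many conditions, regress ln(copy fraction) on growth rate separately in each, and report all candidates' slopes. Any consensus will be labeled a weighted average of those datasets, in which opposing slopes can cancel. Flatness seen only once will count as unconfirmed. We will shortlist only proteins that stay nearly level in every dataset.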